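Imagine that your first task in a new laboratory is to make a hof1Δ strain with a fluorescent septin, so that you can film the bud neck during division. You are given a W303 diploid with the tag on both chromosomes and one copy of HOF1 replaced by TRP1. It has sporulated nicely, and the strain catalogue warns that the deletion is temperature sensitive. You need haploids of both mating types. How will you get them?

Most of us would dissect onto YPD at 25°C, and that could cost us every mutant spore. We assume that rich food is gentlest, but whether a temperature is permissive depends on the medium. At 25°C, W303 hof1Δ spores die on YPD, yet most grow on synthetic glucose medium.

So your most important work happens in the media kitchen. For each litre, use 6.7 g of yeast nitrogen base with ammonium sulfate, 20 g of glucose, 20 g of agar and complete supplements. W303 needs adenine, tryptophan, leucine, histidine and uracil. Yes, leave the tryptophan in, because you want the wild-type sisters as controls.

Digest normally, and dissect straight onto those plates. Put them at 25°C or just under, since 30°C is too warm even here. Start with four to seven days, and let growth guide you. The mutants will be the smaller colonies.

Now guard against your own routine. Patching, scoring markers, testing mating type, crossing and growing freezer cultures all belong on synthetic medium at that same temperature, because YPD sickens established mutants too. Freeze several independent small segregants promptly. A surprisingly handsome colony may have adapted or picked up a suppressor.

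Next, divide your mutant count by your wild-type count. You should get close to one. If you fall well short, share tetrads from one sporulation between rich and synthetic plates, at both 25°C and something cooler, and take the condition with the best ratio. Two unmarked survivors per tetrad tell you only that the mutant died under those conditions.

When you start filming, compare media before declaring the septins normal, since kind conditions can conceal a defect. And remember that this lesson rests on one gene in one background, with no known mechanism. For another sick mutant, test synthetic medium. Where YPD already works, keep it.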